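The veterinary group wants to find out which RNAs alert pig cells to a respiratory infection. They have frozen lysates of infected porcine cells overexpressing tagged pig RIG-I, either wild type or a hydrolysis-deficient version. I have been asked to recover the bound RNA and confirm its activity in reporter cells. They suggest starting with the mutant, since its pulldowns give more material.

A pulldown collects whatever the sensor is sitting on, and a cell offers it an enormous supply of host RNA. Wild-type RIG-I uses ATP hydrolysis to leave host duplexes while triphosphate ends hold it on viral RNA. Without that release, host RNA apparently fills the protein instead. I should therefore plan for the larger preparation to be nearly inert, and use wild type for ligand discovery.

I am extrapolating from overexpressed human RIG-I, so the pig protein needs its own test. I will transfect equal RNA masses, initially 250 ng per 24-well culture, with irrelevant-bait and RNA-binding-mutant pulldowns from infected cells as background. A wild-type dilution curve will give relative potency, A. The mutant-to-wild-type yield per recovered protein will give Y. Only an A × Y near one would persuade me that the mutant retained the ligands. If it reads at background, I can state only a ceiling.

I will also save inputs and eluates for viral RNA and 28S:18S measurements, and combine the two preparations to check for reporter suppression.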